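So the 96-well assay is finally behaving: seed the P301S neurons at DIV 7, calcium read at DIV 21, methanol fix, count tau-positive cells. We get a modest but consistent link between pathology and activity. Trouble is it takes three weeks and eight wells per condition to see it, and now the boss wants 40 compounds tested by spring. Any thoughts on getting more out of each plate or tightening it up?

I'd screen all 40 on tau pathology first and save the full calcium analysis for the best five or so. A compound that partly rescues a modest activity effect will be hard to detect even with eight wells, while inclusion counts should give you a larger window. The catch is missing compounds that protect function without reducing aggregates, so take any with that expected mechanism straight to calcium.

Use the inner 60 wells, with each compound once per plate, plus ten seeded vehicle wells, six unseeded and four with a positive control such as tau-immunodepleted seeds. Four plates with shuffled positions give you four wells per compound from one prep. Start at one tolerated concentration, typically 1 to 10 µM, with DMSO matched at 0.1%. Three preps started a week apart would finish in about five weeks, leaving time for dose responses.

Before committing, run one pilot with two seed doses, fixing plates at DIV 14, 17 and 21. Take the earliest point that clearly separates seeded from unseeded wells without saturating. Pathology may be readable a week sooner, though activity probably needs the mature cultures. Use one aliquoted fibril batch with fixed sonication settings throughout, image most of each well, and report inclusions per neuron alongside neuron counts so toxic compounds don't pass as hits. Adding compounds a day after seeding will reduce hits that merely block uptake.

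Try a second fixation in that pilot too. Methanol removes soluble tau, so it may hide diffuse and punctate staining in seeded P301S neurons and weaken your link with activity. Fix some seeded and unseeded wells in 4% paraformaldehyde, permeabilise afterwards and stain for AT8. If it separates them, test whether AT8 burden in somata and neurites tracks activity better than your counts do. It won't work in every system, particularly with viral overexpression, so keep methanol if AT8 is high regardless of seeding.

For the calcium stage, if you currently average by well, try matching each cell's trace to its tau stain. Comparing positive and negative neurons within a well removes much of the variation between wells, but the difference shrinks if the negatives are also impaired by hidden pathology or network effects, so check them against unseeded wells. Methanol quenches GCaMP and washes out calcium dyes, so align using a nuclear stain imaged in both sessions. Keep wells and preps as your replicates, and subsample your existing data to see how many you really need.

If the pilot is still noisy, triage aggregation inhibitors in tau biosensor cells, which takes about three days.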